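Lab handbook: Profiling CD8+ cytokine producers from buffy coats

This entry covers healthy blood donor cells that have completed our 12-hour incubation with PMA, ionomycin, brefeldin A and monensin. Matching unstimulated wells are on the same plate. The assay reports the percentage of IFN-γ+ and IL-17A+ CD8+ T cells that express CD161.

1. Stain for viability, CD3 and CD8, but withhold anti-CD161. Stimulation apparently internalizes CD161, so surface labeling misses positive cells.
2. Fix and permeabilize with Foxp3 buffers to expose internal protein, then block Fc receptors.
3. Add anti-CD161 (DX12) with the cytokine antibodies in permeabilization buffer for 30 minutes at 4°C. This clone binds fixed cells and regains lost signal.
4. Wash twice, acquire, and report CD161 as surface and intracellular combined, because both are labeled.
5. Initially, check against surface staining in stimulated and unstimulated wells, because full recovery is unproven.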